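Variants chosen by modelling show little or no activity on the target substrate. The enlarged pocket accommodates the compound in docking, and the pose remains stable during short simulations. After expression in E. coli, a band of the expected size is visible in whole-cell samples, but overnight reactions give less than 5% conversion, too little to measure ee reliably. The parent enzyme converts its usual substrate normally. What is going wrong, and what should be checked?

The first suspect is misfolded or unstable protein. Enlarging a pocket often removes stabilising packing, and a whole-cell band includes inclusion bodies. Run soluble and pellet fractions on a gel beside the parent. If the variants are insoluble, express at 16 to 20 °C with about 0.1 mM IPTG, then try chaperones or a more stable parent.

Next, the pocket may bind the target without catalysing its reaction, since a stable pose says little about the barrier. Test the soluble variants on the parent's usual substrate. Retained activity points to poor positioning or low reactivity of the target, so remodel with a transition state or intermediate and check the catalytic contacts. Loss of both activities suggests damaged folding, catalytic machinery or cofactor binding, although specificity may also have shifted. Revert mutations individually to find the culprit.

Finally, the target may be insoluble, inhibitory or unable to enter cells. Use lysate or purified enzyme at five to ten times the loading, with 1 to 2 mM substrate and about 5% DMSO. Adding target to the parent's normal reaction will reveal inhibition.

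Compare any trace product with an empty-vector control by LC-MS or GC-MS, because even 2% real conversion is a starting point for saturation mutagenesis. If there is none, screen homologues or evolve through a substrate of intermediate size.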